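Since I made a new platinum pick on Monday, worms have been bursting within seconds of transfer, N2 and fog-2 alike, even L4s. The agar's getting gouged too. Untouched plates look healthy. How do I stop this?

Your new pick almost certainly has a sharp edge or burr, which would both gouge the agar and nick the cuticle. Worms are under internal pressure, so even a tiny puncture bursts them within seconds.

1. Smooth the tip first. Look at it from above and side on at your dissecting scope's highest magnification. Trim off any hook or jagged end, then flatten the last 1 to 2 mm with smooth-jawed pliers or between two smooth pieces of steel. Round the corners and edges on very fine abrasive paper, around 2000 grit, then wipe and flame it. Flaming alone won't remove a burr.

2. Check the angle. Even a smooth tip digs in if it points downward, so bend it until the paddle lies almost parallel to the agar in your normal grip. Leave only 2 to 3 cm of wire exposed, and make sure it doesn't wobble in the handle.

3. Rule out heat. If the new wire is thicker or the paddle larger, it will cool more slowly than your old one. A hiss or a melted pit points to heat, whereas clean scratches point to an edge. Wait a few seconds after flaming and touch bare agar before approaching a worm.

To tell these apart quickly, slide the completely cold pick across a spare plate. If it catches under light pressure, the shape still needs work. Once it glides, move ten spare L4s with it cold, ten with your usual flaming rhythm, and ten with a colleague's trusted pick. Deaths only after flaming mean it needs longer to cool.

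If it still kills when cold, remake it from fresh wire about 0.25 mm thick, copying the borrowed pick. An eyelash glued to a toothpick will do meanwhile, cleaned in ethanol.

When transferring, coat the underside with sticky OP50 from an older lawn, dab the worm from above, and let it crawl off, so the metal barely touches it.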